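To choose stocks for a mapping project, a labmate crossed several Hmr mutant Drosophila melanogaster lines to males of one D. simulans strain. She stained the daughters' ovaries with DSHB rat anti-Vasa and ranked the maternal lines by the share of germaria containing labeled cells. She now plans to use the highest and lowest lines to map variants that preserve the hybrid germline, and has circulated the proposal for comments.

The ranking rests on an antibody that sees melanogaster Vasa but not simulans Vasa. Through stage 3, hybrid germ cells have shown only the simulans protein, so a line with well-populated germaria could rank last. She might end up mapping when the melanogaster protein appears instead of germ cell survival.

Before choosing parents, she should rebuild the ranking with a Vasa antibody proven on germaria of both species. Whether the delay varies among strains is unknown, so she should co-stain each line's hybrids with both antibodies to check.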